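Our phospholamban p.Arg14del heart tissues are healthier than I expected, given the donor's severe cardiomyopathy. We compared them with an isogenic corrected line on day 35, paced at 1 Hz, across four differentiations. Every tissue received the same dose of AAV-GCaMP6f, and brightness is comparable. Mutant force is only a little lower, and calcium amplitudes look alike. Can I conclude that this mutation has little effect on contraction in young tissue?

Sustained GCaMP6f expression can partly rescue p.Arg14del tissue while slightly weakening controls, apparently by buffering calcium. It may conceal over half the force deficit, even with matched brightness. For now, your result holds only in the sensor's presence.

Split your next differentiations three ways, into untransduced, empty AAV and sensor AAV, with eight tissues per line in each. Retain your dose, age, pacing and bath calcium.

Work out R, the ratio of mean mutant to mean corrected force, for every arm. Base your conclusion on 1 − R from untransduced tissues.

Check empty AAV against untransduced, then estimate I = R(sensor) / R(empty AAV). Use the genotype-by-vector term in a log-force model including differentiation for its interval. If I exceeds one, see whether absolute mutant force rose. If so, follow up with stress markers and parvalbumin, checking its localization.

Also load sensor-free cells briefly with Fura-2 and measure time to 80% decay, since similar amplitudes can accompany slower clearance.

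Don't apply a correction factor. The evidence comes from a single patient background.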